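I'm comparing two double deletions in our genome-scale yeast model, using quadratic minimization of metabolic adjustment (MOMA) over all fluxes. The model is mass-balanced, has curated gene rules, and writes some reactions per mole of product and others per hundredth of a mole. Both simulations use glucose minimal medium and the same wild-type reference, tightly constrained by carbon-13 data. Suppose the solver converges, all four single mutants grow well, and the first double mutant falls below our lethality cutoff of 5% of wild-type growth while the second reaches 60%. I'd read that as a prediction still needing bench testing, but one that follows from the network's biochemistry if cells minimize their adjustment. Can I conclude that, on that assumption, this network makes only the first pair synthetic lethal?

The conclusion requires the contrast between the double mutants to depend only on the biochemistry and the assumption of minimal adjustment. Mass balance and curated gene rules address spurious production and wrongly disabled reactions. The shared medium and tightly constrained reference largely remove the problem of an arbitrary starting point. Quadratic MOMA over all fluxes is strictly convex, so convergence gives a unique solution.

The remaining ingredient is the way the reactions are written. Expressing a reaction per hundredth of a mole divides its coefficients by 100, so the same physical conversion is represented by a flux 100 times larger. This leaves mass balance and the physically feasible states unchanged. MOMA, however, minimizes the sum of squared numerical flux changes. Unless the objective compensates, the same physical adjustment costs 10,000 times more in that reaction than in one written per mole. The bookkeeping convention therefore also acts as a weight.

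To see whether this could matter, consider two equivalent bypasses that must together absorb one unit of diverted flux. Written on the same basis, they take half each. If the second is written per hundredth of a mole, the objective becomes x² + 10,000y², with x + y = 1, and the second takes only about 0.0001. Where growth depends on such a heavily penalized bypass, the cheapest solution may be to abandon growth. Conversely, heavy weights on reactions coupled to biomass can hold growth near its wild-type value.

Using one model for both pairs does not cancel this effect, because different deletions require changes in different reactions. Healthy single mutants do not test the routes needed when both genes are absent. Nor is the gap between 5% and 60% a safe margin against a 10,000-fold weighting. The 60% solution proves that growth is feasible for the second pair, but not that MOMA would select it under consistent units. The first pair might be unable to grow under any weighting, but this result does not show that.

The conclusion therefore does not yet follow, since either call could depend on reaction scaling. The fluxes and their reference values should be put on a common molar basis, equivalent to weighting the squared changes of the hundredth-mole reactions by 0.0001, and the single and double deletions rerun before either pair is classified.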